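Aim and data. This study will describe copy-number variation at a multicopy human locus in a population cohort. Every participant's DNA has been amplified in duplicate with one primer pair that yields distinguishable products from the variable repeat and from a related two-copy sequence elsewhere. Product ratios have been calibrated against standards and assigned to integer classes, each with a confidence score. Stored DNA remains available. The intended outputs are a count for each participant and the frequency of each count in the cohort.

Interpretation. The existing calls will be treated as counts of amplifiable copies. A variant beneath a primer can remove one copy from every replicate and place a participant squarely in the class below. Duplicates and confidence scores therefore establish precision only.

Independent measurement. We will type several further sites, preferring functional genes because pseudogenes accumulate poorly catalogued variants. We will use multiplex ligation-dependent probe amplification or about three paralog ratio tests with separate primer sites and different reference loci. High-confidence samples will be included. Calls on which independent markers agree will be accepted.

Discordance. Signed differences will be tabulated before any averaging. A subset consistently one lower in one assay will suggest target dropout. A doubled ratio could, in principle, reflect loss of one reference copy.

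Cause. Discordant samples will be amplified with flanking primers, cloned and sequenced. Because about one in N target clones should carry the variant when there are N copies, we will sequence more clones from high-copy samples. We will check that variant clones fail and normal clones amplify under assay conditions.

Frequency. We will estimate q as missed copies divided by total copies. Assuming randomly distributed variants, the probability of undercounting is 1 − (1 − q)^N. Evidence from other primers and populations is limited and may not transfer, so we will use our own estimate.

Reporting. Unconfirmed integers will appear unchanged under "Copies detected by single-locus assay". A footnote will state that they lack independent confirmation and that primer-site variants can cause undercounting, usually by one. No individual call will be raised without evidence.

Distribution. We will compare the cohort with multi-marker results from similar populations and examine rejected calls, whose concentration at high counts would lower the distribution further.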